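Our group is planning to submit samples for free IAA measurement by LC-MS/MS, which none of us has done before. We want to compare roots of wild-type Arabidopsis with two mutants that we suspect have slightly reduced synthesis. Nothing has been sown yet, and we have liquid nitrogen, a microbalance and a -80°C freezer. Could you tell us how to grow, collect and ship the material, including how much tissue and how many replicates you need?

Plan on six biological replicates per genotype, each about 20 mg of fresh root, or eight replicates if you expect differences near 20%. Confirm the amount and tube type with the facility before sowing, as requirements range from a few milligrams to 50 or more.

- Use seed from parents grown together. Sterilise, stratify for three days, and grow vertically on nylon mesh over half-strength MS with 1% sucrose and 1% agar, at 22°C.
- Choose the lighting in a trial sowing, since routine conditions can hide weak synthesis defects. Compare long days with two hours of light, three dark days, then four in continuous light. Include wei8 (taa1), whose roots should wander under the latter. Your mutants may respond differently, so use whichever best separates their roots from wild type.
- Allow roughly 100 to 200 seedlings per sample, checking yield in the same trial. Take replicates from separate plates, with all genotypes in every batch.
- Harvest at seven days, at the same time of day, alternating genotypes. Cut well below the hypocotyl, blot gently, weigh and freeze within about a minute. Record exact weights, since water or agar can hide a small difference.
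- Store at -80°C in labelled 2 ml safe-lock tubes, and never let them thaw.
- Ship early in the week on three days' worth of dry ice, with a sample list and spare wild type for a test extraction.

The facility should add labelled IAA standard before extraction. Ask for oxIAA, IAA-Asp and IAA-Glu too, because weak mutants can keep free IAA normal by inactivating less. If the phenotype is confined to root tips, sampling those avoids dilution but takes far more seedlings.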